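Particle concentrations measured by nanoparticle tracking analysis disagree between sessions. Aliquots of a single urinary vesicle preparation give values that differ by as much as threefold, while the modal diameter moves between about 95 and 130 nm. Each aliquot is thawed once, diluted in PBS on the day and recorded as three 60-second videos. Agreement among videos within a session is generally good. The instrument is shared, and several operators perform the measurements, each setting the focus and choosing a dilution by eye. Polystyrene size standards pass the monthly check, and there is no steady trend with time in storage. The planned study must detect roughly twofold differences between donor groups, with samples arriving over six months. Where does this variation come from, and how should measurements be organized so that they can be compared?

The variation most likely comes from how each session is set up. Agreement among videos shows that counting is repeatable once the sample is loaded, and the monthly beads verify sizing of bright particles, which says little about counting dim vesicles. The likely contributors, in order, are these:

- Focus, camera level and detection threshold determine how many small vesicles are seen. Fix the settings and software version, and agree on a reference image for focus.
- Dilution by eye changes the result because crowding hides dim particles, while sparse samples magnify background. Establish the linear range with a dilution series, typically within 20 to 100 particles per frame on a NanoSight, and aim for a narrow band such as 40 to 60.
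- Diluent and thawing can add particles or aggregates, particularly with uromodulin present. Use freshly filtered PBS and a fixed thawing and mixing routine.

First, plot concentration against modal diameter for the existing sessions. Higher counts with smaller modes suggest differing detection sensitivity. Reanalyzing the saved videos at one threshold will show how much is due to analysis alone. Then have each operator measure one shared dilution, followed by their own dilution of the same aliquot, to separate instrument setup from preparation. If both agree, compare several aliquots in one session.

For the study, since storage appears stable, bank samples at −80 °C and measure them in a few concentrated blocks, ideally with one blinded operator. Balance donor groups within every session and randomize the order. Run a PBS blank, and measure a pooled urinary vesicle reference at the start and end, repeating sessions in which it deviates by more than about 20%. Prepare two independent dilutions per sample, with five videos each.

Before starting, confirm a between-session coefficient of variation of roughly 15 to 20% or less. If that proves unattainable, report values relative to the session reference. Also normalize to urinary creatinine or timed output, because hydration alone can produce more than a twofold difference.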